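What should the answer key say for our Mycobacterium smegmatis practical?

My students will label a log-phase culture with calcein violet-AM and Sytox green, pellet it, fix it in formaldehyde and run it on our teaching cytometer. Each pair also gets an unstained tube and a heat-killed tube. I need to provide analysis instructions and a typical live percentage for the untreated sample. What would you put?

Put down 90–95% calcein-only and 0–5% Sytox-only provisionally, and have students outline the stained live population with a polygon. That range is borrowed from one laboratory's M. tuberculosis H37Rv, so rehearse with your species and medium before printing it.

Students should use the unstained tube to locate the double-negative region and calcein threshold. They should then widen the live gate in the Sytox direction to take in the complete live cloud of the untreated, dual-stained tube. The stained, heat-killed tube locates the dead gate. A simple crosshair placed on unstained bacteria can slice through healthy cells, which acquire a little green background.

You may be tempted to write "about two-thirds" because mycobacteria are waxy and fixation sounds harsh. However, H37Rv takes up calcein readily and keeps its staining pattern in formaldehyde. Two-thirds is more typical of an old culture accumulating double-positive cells. M. smegmatis grows much faster, so harvest while it is still exponential.

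During your rehearsal, check that samples made with 0, 25, 50, 75 and 100% killed cells return those fractions.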